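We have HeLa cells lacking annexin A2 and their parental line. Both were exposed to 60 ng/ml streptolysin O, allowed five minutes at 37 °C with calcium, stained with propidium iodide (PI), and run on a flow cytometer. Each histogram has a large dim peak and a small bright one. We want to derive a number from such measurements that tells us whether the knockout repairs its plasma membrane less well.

A cell's PI signal reflects how much dye entered during staining, so it can take any value between background and saturation. Below saturation, write roughly F = B + kLt, where B is background, L is remaining leakiness, t is staining time, and k is a constant.

A sealed cell reads B, and a wide-open cell saturates. A nearly sealed cell, probably retaining a few pores, reads slightly above B. Such cells shift the dim peak rightward or form an intermediate population, which a valley gate counts as repaired. The procedure follows from this.

1. Sealed means F = B, so gate at the upper edge of the no-toxin peak. Use its 99th percentile, excluding dead cells. Check each line's baseline and hold the gate across doses.
2. L falls during recovery, so slow cells may catch up by five minutes. Allow one to two minutes at 37 °C with calcium, then chill. Keep a five-minute sample to distinguish delay from lasting failure.
3. Even weak repair may cope with a small initial L. Therefore test about 50–300 ng/ml, bound beforehand on ice for five minutes, and compare where parental cells begin to fail.
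4. F should reflect only the remaining leak, so add PI after chilling and fix t at five minutes.
5. If P₀ percent exceed the gate without toxin, only 100 − P₀ can newly cross it. With P percent above it after toxin, the percentage incompletely resealed is 100 × (P − P₀)/(100 − P₀).
6. Calcium-free cells show unrepaired wounding. Use them to define bright and to confirm equal permeabilization, including at a nonsaturating dose. Overlay histograms and report intermediate cells, bright cells, and the dim median.

Experimental support is narrow, and laboratories' results are mixed. Test the reasoning on your own overlays and by imaging attached cells.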